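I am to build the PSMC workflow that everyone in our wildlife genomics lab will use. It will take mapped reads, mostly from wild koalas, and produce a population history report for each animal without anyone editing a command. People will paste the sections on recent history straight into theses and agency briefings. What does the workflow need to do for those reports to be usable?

I shouldn't hard-code one interval pattern. Splitting the first interval cures a recent spike in some koalas and gives one to others. So each input gets three otherwise identical jobs, with `-p` set to `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Smooth agreement means I keep the first. Otherwise I'll feature the curve with the mildest single-interval peaks, which is serviceable even if not demonstrably more accurate. Persistent spikes go to quality review, and comparisons between animals also get a common pattern. Every report will show the overlay, state the choice and mark peaks that come and go as not for interpretation.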